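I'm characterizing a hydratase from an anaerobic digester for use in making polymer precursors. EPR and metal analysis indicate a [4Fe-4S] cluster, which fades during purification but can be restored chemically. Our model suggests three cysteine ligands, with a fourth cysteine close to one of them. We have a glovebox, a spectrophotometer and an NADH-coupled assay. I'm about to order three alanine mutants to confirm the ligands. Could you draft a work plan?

Order more constructs, and measure each before restoring its cluster. Chemical loading can probably fill a site with a ligand missing, leaving an almost normal spectrum and something like two-thirds of the activity. Your three mutants alone could make real ligands seem dispensable.

1. Add the three pairwise doubles and the triple to your order. The triple is your best candidate for a cluster-free control.
2. Purify everything with the same air exposure and scan immediately. Estimate relative occupancy by dividing each mutant's A410/A280 by that of wild type. Singles should show their clearest spectral defect here, perhaps retaining about half as much cluster.
3. Give all proteins the same anaerobic reconstitution, desalt, and scan at equal concentrations. Be prepared for singles to overlap wild type. Put the triple through this too, to see how much absorbance is nonspecific.
4. Begin assays with equal protein amounts and display them on a common axis. Use enough replicates to distinguish a 30% reduction. Load extra mutant protein only if a pilot gives little signal.
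5. Try several enzyme concentrations and reaction times. If the NADH coupling step limits the rate, different mutants will look alike.
6. Mutate the fourth cysteine by itself and together with its neighboring ligand. A steep further drop in that double suggests it acts as a replacement, while a small drop argues against this.
7. Check folding, especially for the doubles and triple, for example by circular dichroism. Extend EPR and iron and sulfide analysis to the mutants, since color does not establish cluster type.

You will have a good case if singles are depleted as purified and activity declines through doubles to the triple in folded proteins. My estimates come from narrow evidence, and your pilot may show that one substitution is enough to inactivate this enzyme. Activity after reconstitution also does not show that a mutant will work in your production cells.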